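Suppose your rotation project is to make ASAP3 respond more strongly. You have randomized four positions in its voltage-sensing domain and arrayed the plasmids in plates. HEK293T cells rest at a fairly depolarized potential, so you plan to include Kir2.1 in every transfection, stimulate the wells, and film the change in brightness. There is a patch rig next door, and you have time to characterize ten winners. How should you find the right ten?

Your most important decision comes before you image anything, and it is to change the channel. Kir2.1 takes away about half of ASAP3's response and pushes its midpoint positive, even when an amplifier controls the voltage. It probably packs against the sensor, although that contact is inferred and the evidence comes from overexpression.

Could you just divide by the parent? No, because equally good mutants can suffer very different losses. Your winners might simply tolerate Kir2.1, while better sensors go in the bin before anyone patches them.

So first, try Kir2.2. Vary its DNA dose and measure resting potential until you have the hyperpolarization you need.

Second, take the parent and several mutants to the rig. Clamp each from −120 to +80 mV, both alone and with the channel, and divide fluorescence by its value at −120 mV.

Third, fit every cell with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). Here A is the amplitude, Vh the midpoint and k the slope factor. Do not believe parameters from an almost flat trace.

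Fourth, take ΔF = F(−120) − F(+80), and compute the loss as 1 − ΔF(with channel)/ΔF(alone). You want small losses, little midpoint movement and an unchanged order of mutants.

Fifth, plot each cell's ΔF against its current density at −120 mV. Extra scatter and weaker signals at larger currents should worry you. Could that be poor clamp? A nonconducting channel answers the question. Kir2.1-V302M still suppresses the sensor, which tells you why series-resistance correction cannot cure the Kir2.1 effect.

Once your replacement passes, run the library. If you are forced to keep Kir2.1, try A79W in the sensor's S1 helix. It protects rEstus-NI and rEstus2s well, but in ASAP3 you must check protection, curve and speed yourself. Finally, calibrate your winners at the Kir2.1 expression they will encounter in use.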